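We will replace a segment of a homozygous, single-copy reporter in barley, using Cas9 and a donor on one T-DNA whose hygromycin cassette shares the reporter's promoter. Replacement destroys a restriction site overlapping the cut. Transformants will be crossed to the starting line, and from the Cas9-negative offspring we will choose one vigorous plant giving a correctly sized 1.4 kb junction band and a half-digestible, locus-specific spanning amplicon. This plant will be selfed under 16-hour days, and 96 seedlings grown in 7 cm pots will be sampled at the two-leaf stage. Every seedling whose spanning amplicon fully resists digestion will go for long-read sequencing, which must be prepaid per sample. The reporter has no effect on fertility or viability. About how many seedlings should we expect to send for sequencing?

A heterozygote should give a quarter homozygotes on selfing, but I need to know whether this plant really is one. The broken chromosome could have used the donor, or simply rejoined with an indel. The donor could also have copied flanking sequence and integrated elsewhere, giving a correct junction band without replacement at the reporter. So I can't take the 1.4 kb band as proof of a clean edit.

Does that change the count? Seedlings are chosen by the spanning digest, and the enzyme meets only an intact or a destroyed site. The chosen plant received an intact allele from the starting line, and its locus-specific amplicon is half resistant, so the other allele evidently amplifies and has lost the site. Whether it carries a replacement or an indel, it should enter half the gametes. An ectopic copy mimicking that allele would have to carry both primer sites, which the stated locus specificity argues against. A large deletion hiding one allele would not give this mixed digest either.

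The shared promoter could encourage silencing or offer another stretch of homology during repair. But silencing doesn't alter the digestion of a PCR product, and I have no sign of a rearrangement that would distort transmission. Without Cas9, the plant cannot keep cutting the intact allele in its germline. Mosaicism from Cas9 carried over in a gamete is conceivable, but an inherited edit explains an even split much more simply. The reporter affects neither fertility nor viability, and nothing about the pots or day length should favour one genotype by the two-leaf stage.

That leaves ordinary segregation, with a quarter of 96 fully resistant and a binomial standard deviation of about four. I'm confident in budgeting for about 24 seedlings, with roughly 16 to 32 covering sampling variation.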